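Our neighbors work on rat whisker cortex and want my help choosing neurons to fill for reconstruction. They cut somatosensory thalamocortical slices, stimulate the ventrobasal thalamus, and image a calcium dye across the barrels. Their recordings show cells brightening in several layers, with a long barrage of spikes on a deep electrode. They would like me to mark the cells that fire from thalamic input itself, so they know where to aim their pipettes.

Most people would first dial the stimulus down until the barrage went away. I hesitate because, in mouse auditory slices, these network UP states often take less current than short-latency spikes do, so the wanted cells drop out as well. The evidence is slim even there, and rat barrel cortex could differ. My first task is therefore an intensity series with cell-attached recordings. Consistent, time-locked spikes far below the barrage threshold would let us keep the standard bath.

If I do not see that gap, I will pick a current that brings on UP states every time in standard ACSF, then quiet the network with a high-divalent version (4 mM CaCl₂ and 4.2 mM MgCl₂, free of phosphate and sulfate). With the current fixed, I must see the barrage go and the early field response remain the same. I will mark candidates from an average of nine or more quiet trials in that solution, accepting that its higher spike threshold may hide some. While filling each cell, we can check for latency below 10 ms and submillisecond jitter.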